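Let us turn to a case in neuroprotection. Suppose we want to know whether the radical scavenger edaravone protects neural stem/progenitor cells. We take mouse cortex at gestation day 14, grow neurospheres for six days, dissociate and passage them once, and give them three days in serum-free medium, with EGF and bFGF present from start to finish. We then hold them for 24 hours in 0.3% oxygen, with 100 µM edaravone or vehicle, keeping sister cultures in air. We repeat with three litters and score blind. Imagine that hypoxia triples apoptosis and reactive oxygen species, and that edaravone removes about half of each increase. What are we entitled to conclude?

Let's first ask which cells we have at the end. Day 14 cortex is rich in progenitors, and sphere growth and passage select for them. Could hypoxia turn them into neurons or astrocytes? A large fraction would have to convert within 24 hours to change our reading. But EGF and bFGF remain throughout, there is no serum to drive astrocyte formation, and low oxygen generally favours the undifferentiated state. Differentiation takes days, so we should still have the usual stem/progenitor mixture.

Next we go through the handling. Dissociation injures cells, but they have three days to recover and every arm shares it. The medium may supply antioxidants, and the plastic releases dissolved oxygen for a while, but both would tend to soften the insult equally with drug or vehicle. Any solvent scavenging is covered by the vehicle control. Opening the chamber does add some reoxygenation, so part of the oxidant signal may arise then. That affects when we say the radicals formed, but brief handling is unlikely to create a threefold rise in apoptosis.

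Then there is edaravone itself. It could intercept radicals before they reach our probe, but that is its intended action. Merely dimming the probe would not explain the fall in separately scored apoptosis, so the two readings support each other.

We can conclude that 100 µM edaravone partly protects cultured embryonic mouse neural stem/progenitor cells from apoptosis caused by this hypoxic exposure, and lowers the accompanying reactive oxygen species. Both go from about three times the air value to about twice it. That fits protection by radical scavenging, although parallel falls do not prove that one causes the other, and the result does not yet establish protection in a living brain.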